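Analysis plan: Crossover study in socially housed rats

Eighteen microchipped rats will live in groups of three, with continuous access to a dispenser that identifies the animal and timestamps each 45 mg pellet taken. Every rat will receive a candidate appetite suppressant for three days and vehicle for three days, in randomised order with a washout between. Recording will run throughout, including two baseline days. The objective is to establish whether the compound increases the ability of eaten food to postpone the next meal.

A quick calculation of interval divided by pellets eaten could credit the compound with greater satiety merely because it shrinks meals. That quotient spreads baseline waiting time over fewer pellets, and it ignores food left from earlier visits. Using each rat as its own control removes neither error. The primary analysis will therefore relate intervals to estimated gut fullness.

**Reconstruction.** Pellets will be converted to grams and grouped into bouts and meals by the same rules in both periods. Each rat's fullness will start at zero after a long baseline pause and decline between bouts according to dx/dt = −k√x. With F the fullness after a bout and g the gap before the next, the update is:

next F = max(0, √F − kg/2)² + grams in the next bout

This calculation will continue across lighting changes and washout.

**Emptying constant.** One k will serve both treatments, selected for its prediction of held-out vehicle intervals. All analyses will be repeated with half and one and a half times that value.

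**Model.** Each complete intermeal interval will be matched to F at the end of the preceding meal. Separately for light and dark, we will fit `interval ~ F * treatment + period + (1 | cage/rat)`, adding random slopes where estimable. We will report intercepts as baseline waiting, slopes as extra delay per gram, and treatment differences at matched fullness.

**Checks.** Fitted lines will be compared with moving averages, and their prediction errors with those of the quotient. Mean daytime intervals on vehicle should lie roughly near 2√F/k, while dependence on fullness will probably be weaker at night. These checks matter because the approach rests mainly on rats eating one chow, and cage mates may affect meal timing.

**Interpretation.** Meal termination will be assessed separately, by logistic regression on fullness of whether a bout ends the meal. A steeper interval slope will not be attributed to greater sensitivity without an independent measurement of emptying.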